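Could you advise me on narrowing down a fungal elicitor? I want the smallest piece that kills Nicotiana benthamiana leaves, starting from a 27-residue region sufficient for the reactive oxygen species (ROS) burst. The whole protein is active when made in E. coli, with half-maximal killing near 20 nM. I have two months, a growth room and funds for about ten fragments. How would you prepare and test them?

You needn't fear missing fungal glycosylation, given that bacterially made protein works.

The harder issue is that you must choose a physical form for each piece, and the leaf responds to that form as well as to the sequence. Very short chains may be too fragile or too floppy to reproduce everything they do within a protein. That explanation is unproven, but the practical risk is real: if you simply buy ten peptides, healthy patches could persuade you to keep residues that killing doesn't require.

Experience is limited to one fungal family, where a synthetic peptide can give a ROS burst and no lesion although its sequence kills as a His-tagged maltose-binding protein (MBP) fusion. I would reserve synthetic material for ROS and for one matched comparison with the fused core.

For death, clone the 27 residues, a version extended by four native residues at each end, and successive truncations behind His-MBP. Purify them on nickel and infiltrate them uncleaved at 1 µM, about fifty times your half-maximal dose. Give every leaf an MBP patch and a full-length fusion patch, and score on days two to five in three independent experiments. Before trusting any negative, confirm by mass that the insert is still there, because a gel will barely show its loss.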